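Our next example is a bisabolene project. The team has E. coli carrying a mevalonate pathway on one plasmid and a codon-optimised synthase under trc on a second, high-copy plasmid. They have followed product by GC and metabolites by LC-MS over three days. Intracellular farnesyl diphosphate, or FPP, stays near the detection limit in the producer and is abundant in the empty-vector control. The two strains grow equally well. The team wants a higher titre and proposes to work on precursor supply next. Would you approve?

Begin by asking whether the last enzyme keeps up. With an introduced mevalonate pathway, a synthase under trc can fall behind, however carefully its codons were chosen. FPP then collects in the cell and inhibits mevalonate kinase, and pushing more carbon into the pathway achieves little. In that situation you would put the synthase under T7, use a DE3 host and hold the upstream genes at moderate expression.

Now look at the metabolites. A synthase that was falling behind would leave a pool of substrate, and this producer has almost none at any time. The control tells us that the assay can see FPP when it is there. So this enzyme is consuming FPP about as fast as it arrives, and the normal growth gives us no particular reason to blame expression burden.

I would therefore approve the proposal. Keep the trc construct, use the pathway intermediates to locate the slow upstream step, and adjust that step. Continue measuring FPP alongside titre, and return to the synthase only if improved supply makes FPP accumulate.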